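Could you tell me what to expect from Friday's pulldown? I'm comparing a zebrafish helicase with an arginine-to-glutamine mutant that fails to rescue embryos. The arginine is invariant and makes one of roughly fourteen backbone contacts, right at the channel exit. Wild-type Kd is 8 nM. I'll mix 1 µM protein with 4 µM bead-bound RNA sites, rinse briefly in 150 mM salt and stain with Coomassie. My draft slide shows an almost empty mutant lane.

Thirteen contacts remain, and your RNA concentration is 500 times Kd. Draw the mutant band similar to wild type or slightly weaker, despite the failed rescue. With RNA in excess, the bound fraction is roughly free sites/(free sites + Kd). About 3 µM sites remain free, so even tenfold weaker affinity leaves 97% bound. Brief rinses would empty that lane only if dissociation became much faster. Other labs have had mixed outcomes, so run the pulldown, normalize to input, and check affinity by titrating each protein against trace RNA in a gel shift.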